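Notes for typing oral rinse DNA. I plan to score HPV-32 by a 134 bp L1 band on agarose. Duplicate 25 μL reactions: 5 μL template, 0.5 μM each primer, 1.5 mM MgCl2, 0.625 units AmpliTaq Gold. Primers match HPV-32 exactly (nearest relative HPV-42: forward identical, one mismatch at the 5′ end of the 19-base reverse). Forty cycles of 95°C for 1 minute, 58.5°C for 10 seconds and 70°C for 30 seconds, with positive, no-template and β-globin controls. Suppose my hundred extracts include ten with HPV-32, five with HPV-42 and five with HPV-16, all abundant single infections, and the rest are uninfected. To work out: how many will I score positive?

Abundant viral DNA should survive extraction in ample amounts, and β-globin would flag serious loss or inhibition. The ten HPV-32 extracts should therefore give bands, while the distantly related HPV-16 and the uninfected extracts should not.

HPV-42 DNA reaches the reaction just as well. The forward primer matches it perfectly, and the reverse pairs over 18 consecutive bases, including the 3′ end where extension begins. A 5′ terminal mismatch lowers the melting temperature by only roughly a degree or two. Discrimination would require priming to fail almost completely, which neither the hot start nor ten seconds at 58.5°C will achieve. Once the primer is incorporated and copied, the mismatch disappears, and forty cycles leave ample room for a strong band.

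On agarose, that product will be indistinguishable from the HPV-32 product. Duplicates will agree and all the controls will pass, because none tests a related type.

The expected score is 15 positives, comprising ten true HPV-32 infections and five HPV-42 infections miscalled as HPV-32. Correct typing requires sequencing the bands, or redesigning a primer with discriminating bases at its 3′ end and testing it against abundant HPV-42 DNA.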